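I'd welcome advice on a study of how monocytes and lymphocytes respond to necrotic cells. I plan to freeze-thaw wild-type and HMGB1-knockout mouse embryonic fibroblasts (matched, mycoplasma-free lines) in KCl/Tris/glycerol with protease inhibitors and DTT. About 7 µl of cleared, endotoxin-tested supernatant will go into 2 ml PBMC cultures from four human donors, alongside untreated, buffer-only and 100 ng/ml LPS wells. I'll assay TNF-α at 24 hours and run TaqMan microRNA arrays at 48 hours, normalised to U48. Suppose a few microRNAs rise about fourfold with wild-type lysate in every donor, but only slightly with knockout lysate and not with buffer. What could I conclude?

The array measures mature microRNA sequences, relative to U48, in whatever is harvested from the well. The useful question is what could produce the wild-type versus knockout difference if HMGB1 played no part.

Human cells might react to mouse material simply because it is foreign. However, both lysates contain essentially the same mouse proteins, so such a reaction should appear with both. Few unprimed T cells would respond to soluble mouse antigens within 48 hours anyway. To explain the result, species recognition would have to be severalfold stronger for one of two matched lines, which is unlikely. The slight knockout response indicates how much this and other shared stimuli contribute.

The lysate also contains mouse microRNAs, many identical to human ones, which the probes would detect if carried into the harvest. This could matter for a species abundant in fibroblasts and scarce in PBMCs. Yet it would have to persist for two days, remain with washed cells and be several times more plentiful in the wild-type preparation. With matched lines and equal lysate input, carryover should mostly raise both arms alike. Running the few hit assays on the lysates themselves would identify any exception.

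A fall in U48 could mimic induction, but a fourfold fall would lift most of the array, rather than a few microRNAs, so it fits poorly.

The supported conclusion is that necrotic fibroblast lysate raises these microRNAs in PBMC cultures in a largely HMGB1-dependent way, with a small contribution from other lysate components. Species mismatch does not explain that pattern. The result does not establish that HMGB1 acts directly, since its binding partners, other consequences of the knockout or secondary cytokines could mediate the effect, and it does not identify the responding cell type. HMGB1 neutralisation or add-back would test the former, and sorting monocytes and lymphocytes would settle the latter.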